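At one week, I'd have called mouse granulocyte-monocyte progenitors poor producers of dendritic cells. My reading says otherwise: their output peaks after the second week, probably because they pass through several intermediates. The standard harvest suits a faster lineage, and so makes lateness look like inability.

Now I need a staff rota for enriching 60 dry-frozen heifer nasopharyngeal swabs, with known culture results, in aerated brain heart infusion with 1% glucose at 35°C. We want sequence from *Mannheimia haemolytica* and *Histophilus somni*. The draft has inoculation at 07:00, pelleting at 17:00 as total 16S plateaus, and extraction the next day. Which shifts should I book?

This rota also lets the front-runners call time, which shortchanges whatever is still developing. *M. haemolytica*, finished by 8 hours, is my fast lineage, and *H. somni* my slow one. Pelleting at 10 hours would spend the swabs for needlessly thin coverage.

*H. somni* can be enriched in this broth despite its stated CO₂ and supplement requirements, but its peak comes near 14 hours. That figure is lightly supported, so I'll first book a pilot with known positives and negatives, sampled at zero and two-hourly from 8 to at least 16. Species-specific qPCR curves from the positives should show when both targets are jointly highest. Until then, I'll pencil in inoculation at 18:00 and pelleting at 08:00.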